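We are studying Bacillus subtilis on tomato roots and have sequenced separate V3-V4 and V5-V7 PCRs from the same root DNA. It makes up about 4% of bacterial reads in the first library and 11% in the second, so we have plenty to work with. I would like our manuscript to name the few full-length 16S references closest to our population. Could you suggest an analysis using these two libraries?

The gap between 4% and 11% could affect your shortlist. Joint reconstruction expects a reference to contribute evenly to the regions it amplifies. Faced with extra V5-V7 reads, it may add Bacillus references predicted to amplify there alone, along with others that match sequencing errors. Using both libraries could thus leave you with more candidates than using one.

I would proceed as follows.

1. Run the full community through SMURF for V3-V4, for V5-V7 and for the pair, with matching parameters.
2. Pull out every B. subtilis group from each result, however small.
3. Allot equal parts of a group's frequency to its members, and express each part as a fraction p of the species total.
4. Rank the runs by exp(−Σ p ln p), which measures how many candidates effectively remain.
5. Put all three values in the manuscript, and label the lowest run's candidates as provisional.

If the pair loses, see whether its extra references are predicted to amplify only in V5-V7. A low score does not establish correctness, so seek support in both libraries and preferably from full-length Sanger sequencing of a root isolate.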